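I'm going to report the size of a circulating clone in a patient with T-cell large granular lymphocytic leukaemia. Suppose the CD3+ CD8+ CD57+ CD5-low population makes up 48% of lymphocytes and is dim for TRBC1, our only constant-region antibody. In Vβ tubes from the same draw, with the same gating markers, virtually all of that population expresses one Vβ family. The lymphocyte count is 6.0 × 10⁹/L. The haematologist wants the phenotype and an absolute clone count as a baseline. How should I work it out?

You can count this population in the ordinary way. Dim TRBC1 causes trouble when it is itself taken as evidence of a clone or used to name an isoform, since single staining produces spurious dim subsets in benign and neoplastic samples alike. Here, Vβ restriction has already established clonality in the same population, and the request involves no isoform.

1. Open the existing files, select the stable part of the acquisition, and exclude debris and doublets as you normally do.

2. Gate all lymphocytes on CD45 and side scatter. Draw the gate widely enough to include the large granular cells. This is your denominator.

3. Within it, select the CD3+ CD8+ cells and then the CD57+ CD5-low cluster, using the same boundaries as in the Vβ tubes. This is your numerator.

4. Divide the events in that cluster by the total lymphocyte events. With your figures, the fraction is 0.48. Use all lymphocytes here, since that is what the blood count measures.

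5. Multiply the fraction by the absolute lymphocyte count from the same draw. This gives 0.48 × 6.0 × 10⁹/L, or about 2.9 × 10⁹/L.

6. Describe the phenotype, name the Vβ family, and cite the Vβ result as the evidence for clonality.

7. Save the gates as a template so that later samples can be compared with this baseline on the same terms.

With those figures, issue the report as follows: "A clonal CD3+ CD8+ CD57+ T-cell population with reduced CD5 and restricted Vβ expression accounts for 48% of lymphocytes, or 2.9 × 10⁹/L, consistent with the patient's known leukaemia."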